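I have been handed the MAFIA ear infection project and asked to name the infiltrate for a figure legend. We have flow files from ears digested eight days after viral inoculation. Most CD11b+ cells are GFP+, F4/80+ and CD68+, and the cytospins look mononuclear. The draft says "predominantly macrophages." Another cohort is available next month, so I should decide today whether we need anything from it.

Csf1r-GFP, F4/80, CD68 and a mononuclear appearance can all occur together on Ly6G+ cells in infected skin, and those cells are probably not monocyte-derived. My four observations therefore cannot settle the name. Day eight feels too late for a Ly6G+ wave, but these cells can follow monocytes and dominate the second week. I could be mislabeling the largest population.

Above all, I need Ly6G and Ly6C in the next panel. I will order clone 1A8, since Gr-1 sees both antigens. After gating CD11b+ singlets negative for CD19, CD90 and NK1.1, I will separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells, then read the macrophage markers in each against fluorescence-minus-one controls. Subtracting the Ly6G+ percentage from 100 gives only a ceiling for monocytes/macrophages, because dendritic cells and eosinophils remain.

Sampling days three, five, eight and eleven should catch any switch. Checking origin with CX3CR1-GFP will require separate mice.

The evidence comes mostly from one model, so our Ly6G+ cells may prove rare. Until I know, the legend will say "CD11b+ myeloid cells" and list their features.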